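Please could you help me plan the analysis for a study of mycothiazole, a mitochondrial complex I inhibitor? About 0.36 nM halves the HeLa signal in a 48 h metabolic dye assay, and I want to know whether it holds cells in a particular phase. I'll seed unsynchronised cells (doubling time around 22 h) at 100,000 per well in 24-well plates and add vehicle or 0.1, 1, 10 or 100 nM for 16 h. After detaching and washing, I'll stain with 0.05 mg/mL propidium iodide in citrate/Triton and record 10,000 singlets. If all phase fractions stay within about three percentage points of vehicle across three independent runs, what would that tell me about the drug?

If a flat profile were to mislead you, one culprit could be the preparation. Rounded mitotic cells are easily washed away, and citrate/Triton can disperse their chromosomes. However, a mitotic block would also stop G1 refilling, which would distort the remaining fractions considerably. It is unlikely to hide here, though I would pool the floating cells with each sample.

Another possibility is too little exposure. Sixteen hours is about 70% of a cycle, so a prompt G1 block would largely drain S phase, and an S or G2 block would drain G1. Those shifts would be tens of points, and your top dose is nearly 300 times the half-effect concentration. Only a weak or late block would escape.

Finally, fractions don't measure speed. Cells slowed evenly throughout the cycle would look like vehicle, which is plausible with a metabolic inhibitor, but that would still not be arrest in a particular phase.

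You could conclude that mycothiazole causes no appreciable phase-specific arrest in HeLa within 16 h at up to 100 nM in this medium. That wouldn't show that the cells keep dividing normally. Counts at 16 and 48 h would tell you whether the dye result reflects general slowing, a later effect or simply less dye reduction per cell.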